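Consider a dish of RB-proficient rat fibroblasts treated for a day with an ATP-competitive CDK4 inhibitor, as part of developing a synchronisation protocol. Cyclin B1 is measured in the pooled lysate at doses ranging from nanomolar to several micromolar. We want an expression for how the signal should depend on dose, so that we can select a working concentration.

A lysate averages over cells. Its signal is approximately Y = aG + bS + cM, where G, S and M are the fractions in G1, S and G2/M, and the cyclin contents satisfy a < b < c.

CDK4 inhibition drives G toward one, so Y falls toward a. The familiar plateau follows only if G1 remains the sole stopping place.

Each other kinase, however, is half inhibited near Ki × (1 + [ATP]/Km), or higher with serum binding. Evaluate this across the CDK family. If the upper doses approach CDK1 or CDK2 inhibition, some cells may stall before returning to G1. With S small, Y ≈ a + (c − a)M. Thus Y rises with M, without any proliferation, and the predicted curve dips and then partly recovers.

This model is a simplification, and it identifies no kinase. Test it with replicate twofold dilutions, measuring DNA content, growth and RB phosphorylation. Include RB-deficient cells and a more selective inhibitor. Synchronise below any upturn, where G1 is enriched and cells lacking RB are little affected.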